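The probe Flipper-TR is meant to report membrane tension through its fluorescence lifetime. Images of a cell's underside show a narrow, long-lifetime rim even where the edge is retreating, probably because the optical slice catches unattached membrane curving upward. Users who attribute the whole rim to protrusion overstate the tension that it creates.

Any measurement that takes in a neighbouring region can lend that region's signal to the target.

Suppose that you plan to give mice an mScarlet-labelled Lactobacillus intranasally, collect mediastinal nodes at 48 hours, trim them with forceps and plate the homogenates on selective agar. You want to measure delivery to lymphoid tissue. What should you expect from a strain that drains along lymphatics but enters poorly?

Your homogenate, like the optical slice, includes more than its target. The capsule and attached vessels correspond to the upturned membrane, and bacteria lodged there grow as readily as any from inside. Expect that even this strain may give convincing plates.

Nodes can yield hundreds to a thousand colonies when nearly all the bacteria are peripheral. That figure comes from one species, so don't subtract it as a baseline. We advise plating nodes from some animals and bringing us the others with adjacent tissue attached. We will cut 10 µm sections at several depths, stain B220, CD3 and nuclei, and tile them completely at 40×. Count bacteria by compartment, and claim live delivery only when positive cultures accompany intact bacteria in B-cell or T-cell zones.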